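One missing alanine can leave a four-residue bacterial wall peptide with exactly the mass of an ordinary three-residue one. Which enzyme trims it is unknown, but a perfect mass match can give the wrong structure.

Likewise, stallion sperm with broken DNA float on 40% iodixanol alongside healthy ones, because both are lighter than that medium. Collecting the band hardly reduces the damage. Both methods lump unlike things together under the hoped-for name. Keep them in mind as we turn to your plan.

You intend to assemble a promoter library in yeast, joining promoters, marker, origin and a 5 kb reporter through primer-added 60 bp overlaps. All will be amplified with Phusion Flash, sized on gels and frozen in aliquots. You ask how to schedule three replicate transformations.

All three would depend on one batch, judged only by size. Reporter molecules lacking an overlap would be trimmed like the peptide, and collected with the good ones like the sperm. Since yeast can close plasmids without them, your replicates could agree beautifully while all overstating library coverage.

Schedule a testing day first. Limited evidence suggests that long, high-fidelity products can have incomplete ends, which probably cost more clones than mutations do. Re-amplify each purified, diluted fragment with 20-base primers matching its extremities, alongside water and any correctly assembled plasmid. Leave another day to remake and retest whatever fails while that plasmid passes, using PrimeSTAR GXL despite its lower accuracy. Book the transformations once every fragment passes.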